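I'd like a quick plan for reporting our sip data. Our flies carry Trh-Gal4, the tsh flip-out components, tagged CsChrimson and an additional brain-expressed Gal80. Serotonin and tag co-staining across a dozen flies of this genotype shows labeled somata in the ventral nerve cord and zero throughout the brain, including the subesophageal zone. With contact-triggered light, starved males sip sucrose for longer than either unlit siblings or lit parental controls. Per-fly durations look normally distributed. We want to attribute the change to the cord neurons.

Go ahead with that attribution. It would be premature if the flip-out still labeled lateral subesophageal cells, which may be sugar-responsive, and posterior lateral protocerebral cells, because the result would then belong to those brain neurons and the cord jointly. Your flies carry an extra brain Gal80, and staining confirms that those cells are unlabeled.

For each control, subtract its mean sip duration from the experimental mean and divide by the pooled standard deviation. Report these Cohen's d values with confidence intervals, and state that activating the labeled cord neurons lengthened sips in starved males.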